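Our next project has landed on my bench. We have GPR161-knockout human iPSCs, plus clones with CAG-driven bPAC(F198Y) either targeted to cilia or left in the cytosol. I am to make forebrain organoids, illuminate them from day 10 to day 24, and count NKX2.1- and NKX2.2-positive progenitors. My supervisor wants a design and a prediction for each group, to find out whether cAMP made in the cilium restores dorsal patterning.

I should plan for both illuminated clones to lose ventral progenitors, treating the cytosolic one as an active treatment. The zebrafish and cell culture picture would have it stay ventral, but two weeks of strong cAMP production can dorsalise these organoids from either location. Overwhelmed compartmentalisation is a possible, untested explanation.

My prediction is therefore most ventral cells in the parent, similar or slightly fewer in the dark clones, and fewest in both lit clones. I will pilot continuous 500 nM forskolin. If that rescues, I expect cytosolic bPAC to rescue too.

All three lines get lit and dark arms, with handling under 660 nm light. I will start at 470 nm, 100 ms every two minutes, and check each dark clone against the parent for leak.

For each construct, I will calculate dark minus lit ventral fraction, then report the construct-by-light interaction with its confidence interval. The evidence is too thin to assume equal effects. Ciliary rescue alone shows only sufficiency. To seek specificity, I must lower light or expression and measure cAMP in both compartments.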